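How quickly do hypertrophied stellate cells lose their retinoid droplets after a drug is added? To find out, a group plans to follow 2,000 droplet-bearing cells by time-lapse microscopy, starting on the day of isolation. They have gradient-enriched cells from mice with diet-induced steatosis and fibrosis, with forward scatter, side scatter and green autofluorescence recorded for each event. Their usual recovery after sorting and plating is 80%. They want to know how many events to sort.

Most people would gate the most granular green events and divide 2,000 by the recovery. This assumes that more scatter means more intact droplets.

Consider how the signals arise. The detector sums green light over a whole cell, so distinct droplets and diffusely glowing cytoplasm both register as bright. Side scatter reflects internal structure without showing whether droplets are intact. In these preparations, the strongest scatterers mostly emerge opaque, possibly through damage, with no discrete droplets to follow. Selecting for maximum scatter therefore concentrates unusable cells.

It follows that the gate needs an upper bound. Separate the medium and high bands on a linear axis, which avoids logarithmic compression, preferably with 561 nm scatter. Test-sort each, examine 100–200 cells by phase contrast and fluorescence, and keep the medium band, stopping where opaque cells start to prevail.

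If a fraction f of counted cells has fluorescence confined to droplets, and recovery is r, then E events supply E × f × r usable cells. Hence E must be at least N/(f × r). With f near one half, that is 2,000/(0.5 × 0.8), or 5,000 events. Because f varies widely, substitute your own count.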